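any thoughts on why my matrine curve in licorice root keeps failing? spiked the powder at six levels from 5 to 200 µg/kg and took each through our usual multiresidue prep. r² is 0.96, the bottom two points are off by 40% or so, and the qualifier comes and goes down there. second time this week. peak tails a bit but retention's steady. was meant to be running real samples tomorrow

My best bet is poor extraction. Matrine is basic, so citrate or acetate QuEChERS leaves much of it in the water, and licorice suppresses the remaining signal.

Today, compare unspiked powder, pre- and post-extraction spikes at 50 µg/kg, and an equivalent solvent standard.

- If only the pre-extraction spike is weak, use unbuffered salts with ammonia to about pH 10, and skip cleanup.
- If the post-extraction spike is also weak, try fivefold dilution and matrine-d3.
- If the blank contains matrine, find another lot, since licorice can contain co-harvested Sophora.

Refit with 1/x weighting too, though that won't rescue the qualifier. If the bottom levels still fail tomorrow, report only from the lowest level passing accuracy and ion ratio checks, and hold samples needing lower limits.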